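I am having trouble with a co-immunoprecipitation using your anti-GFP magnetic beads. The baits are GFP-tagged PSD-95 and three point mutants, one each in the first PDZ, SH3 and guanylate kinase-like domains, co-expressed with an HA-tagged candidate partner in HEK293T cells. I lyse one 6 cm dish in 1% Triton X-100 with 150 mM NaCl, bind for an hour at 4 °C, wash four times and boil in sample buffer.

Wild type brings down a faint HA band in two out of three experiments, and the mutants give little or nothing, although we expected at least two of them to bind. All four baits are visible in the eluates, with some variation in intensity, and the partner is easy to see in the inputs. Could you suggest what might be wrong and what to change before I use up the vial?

My best guess is that the interaction is barely surviving your protocol. With wild type at the detection limit, slightly lower bait recovery could make a binding mutant look negative, so I would optimise with wild type and GFP alone before retesting the mutants. The beads are evidently capturing your baits.

First check where the HA tag sits. PSD-95 PDZ domains usually recognise a partner's free C terminus, so a tag there can block binding. If so, move it to the N terminus, after any signal peptide.

Otherwise, loss during washing is likeliest. Use a 10 cm dish lysed in about 500 µL with protease and phosphatase inhibitors, dilute to 0.3 to 0.5% Triton, and bind for one to two hours with your usual bead volume. Split the beads, then compare your current washes with three quick, cold washes in 0.1% Triton and 150 mM NaCl. Move them to a fresh tube at the last wash to limit background, and load most of the eluate. Including the GFP control, this costs only two reactions.

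Blot the lysis pellet and unbound fraction too. Palmitoylated PSD-95 can cluster partners into Triton-insoluble material, even when the inputs look good. If both proteins are enriched in the pellet, try extracting with 0.5% deoxycholate and diluting into Triton buffer. If much of the bait is unbound, reduce its plasmid relative to the partner's, since free bait competes with complexes for the beads.

Once wild type is consistently above the control, run all four baits together three times and normalise HA to recovered GFP on unsaturated blots. Persistent losses could be real: the SH3 and guanylate kinase-like domains fold together, so a mutation in either can disrupt both.

If the signal stays faint, crosslink PBS-washed cells with 0.5 to 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris for 15 minutes, and elute in reducing sample buffer.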